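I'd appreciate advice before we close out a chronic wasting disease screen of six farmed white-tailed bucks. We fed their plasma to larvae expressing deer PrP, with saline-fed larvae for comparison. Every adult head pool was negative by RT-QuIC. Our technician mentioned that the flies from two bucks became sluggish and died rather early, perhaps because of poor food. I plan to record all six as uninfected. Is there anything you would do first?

Hold the report. Sluggish, short-lived flies with negative heads are just what infected plasma can produce. Seeding follows exposure to infected brain, but its absence after plasma excludes nothing. Your saline control also cannot separate this effect from ordinary plasma toxicity.

Rerun all six beside known infected and uninfected plasma, matched for anticoagulant and storage, plus buffer. Crucially, add non-PrP flies with the same driver. Feed third-instar larvae 250 microlitres of plasma at 1:100 in buffered saline, then house adults on clean food at 25 °C.

Track survival and climbing, using three sets of 15 age-matched, mated females per treatment. Each session's score is (N + top − bottom)/(2N), from the total and the zone counts at a fixed interval after tapping down. Derive a slope for every vial. Flag bucks whose plasma significantly accelerates decline relative to uninfected plasma only when PrP is present.

To corroborate, feed heads from 40-day-old flies to new PrP larvae. Only heads from PrP flies should transfer the defect. This assay rests on few donors and has no validated cutoff, so test flagged bucks independently.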